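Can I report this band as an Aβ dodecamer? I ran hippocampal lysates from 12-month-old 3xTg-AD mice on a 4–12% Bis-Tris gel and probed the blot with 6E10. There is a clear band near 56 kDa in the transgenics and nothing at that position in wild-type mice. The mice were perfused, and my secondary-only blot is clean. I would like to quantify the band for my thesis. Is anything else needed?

**Best answer:** Yes, add lysate from a human tau transgenic lacking human APP, such as rTg4510, matching age, region and extraction. Your mice also express human tau, and tau-only brain can give a 6E10 band near 55 kDa. Wild-type mice lack both transgenes, so they cannot reveal this. Tau cross-reaction is suspected, though the evidence is thin. If the control shows the band, leave yours out of Aβ totals until it is identified. A blank lane reassures only if a total human tau blot shows at least as much tau as in your samples.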